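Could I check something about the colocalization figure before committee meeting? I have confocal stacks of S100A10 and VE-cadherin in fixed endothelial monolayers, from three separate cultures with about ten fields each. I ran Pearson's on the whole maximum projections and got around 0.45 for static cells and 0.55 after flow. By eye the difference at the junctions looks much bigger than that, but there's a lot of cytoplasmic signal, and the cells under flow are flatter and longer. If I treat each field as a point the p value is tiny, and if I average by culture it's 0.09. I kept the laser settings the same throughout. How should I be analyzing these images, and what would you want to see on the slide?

Measure S100A10 enrichment at junctions, with culture as your replicate. Whole-image Pearson's is diluted by cytoplasm, and maximum projections create false overlap that changes as cells flatten. The tiny p value treats related fields as independent, so 0.09 is the appropriate one of the two.

1. Use single planes or a thin slab of fixed thickness at the junctions, chosen on VE-cadherin alone. Subtract background and exclude saturated pixels.
2. Make a junction mask about 1 µm wide from VE-cadherin, using the same rule throughout, plus an adjacent cytoplasmic band that excludes nuclei.
3. Divide mean junctional S100A10 by the cytoplasmic mean. Pearson's within an expanded junction region can be a secondary measure.
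4. Average by culture and run a paired t test on the log ratios, provided each culture was split between static and flow.
5. Check single-stain controls for bleed-through. A general membrane marker would show whether the enrichment simply reflects cell shape.

On the slide, I'd want matched single-plane images with identical scaling, separate channels, a scale bar, the flow direction and a junction zoom with a line profile. Beside them, plot fields as faint dots colored by culture, with paired culture means joined, and give the effect size and confidence interval.

If it remains inconclusive, present it as preliminary and propose a fixed number of additional cultures, say three.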